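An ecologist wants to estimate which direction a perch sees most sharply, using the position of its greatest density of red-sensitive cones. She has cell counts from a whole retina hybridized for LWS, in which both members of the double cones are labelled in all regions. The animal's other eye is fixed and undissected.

Counts like hers come from tissue that has endured permeabilization, heat and repeated washing.

1. Why might her estimated direction be wrong? Those treatments may remove cones unevenly, reducing density and relocating the apparent maximum.

2. What should she measure instead? The probe has identified double cones as the LWS cells, so she should map pairs by shape in the other retina, unhybridized. With both members positive, density is twice the pair count divided by frame area.

3. Is a deficit certain? No. Evidence is sparse, so she should compare corresponding regions of both retinas.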